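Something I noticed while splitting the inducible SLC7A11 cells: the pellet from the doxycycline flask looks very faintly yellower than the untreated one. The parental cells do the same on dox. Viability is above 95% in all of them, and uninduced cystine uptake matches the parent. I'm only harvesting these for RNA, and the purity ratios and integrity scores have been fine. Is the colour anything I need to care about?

No, that's nothing to worry about. Doxycycline is yellow, and a little retained in the cells is the likeliest reason for the tint. The parental cells do the same, so it isn't down to SLC7A11 induction, and your viability and RNA quality are both reassuring.

Carry on harvesting as usual. The normal extraction washes will remove residual drug, so there's no need for an extra cleanup.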